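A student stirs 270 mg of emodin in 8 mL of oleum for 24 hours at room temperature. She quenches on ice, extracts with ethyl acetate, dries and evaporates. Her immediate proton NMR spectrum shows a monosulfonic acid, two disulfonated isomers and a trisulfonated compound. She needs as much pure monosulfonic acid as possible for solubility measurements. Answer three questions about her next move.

**1. Why should she first stir the whole crude in acetonitrile/hexane?**

Sulfonation reverses outside oleum. About three hours at room temperature leaves essentially one monosulfonic acid, whereas immediate separation discards material that would become product.

**2. Will the less crowded disulfonated isomer survive?**

No, both isomers disappear, as does the trisulfonated compound. Crowding suggests which group leaves first but cannot predict where the loss stops.

**3. When should she purify?**

She should check both layers and any solid by NMR at one and three hours, and purify once the polysulfonated signals are gone.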